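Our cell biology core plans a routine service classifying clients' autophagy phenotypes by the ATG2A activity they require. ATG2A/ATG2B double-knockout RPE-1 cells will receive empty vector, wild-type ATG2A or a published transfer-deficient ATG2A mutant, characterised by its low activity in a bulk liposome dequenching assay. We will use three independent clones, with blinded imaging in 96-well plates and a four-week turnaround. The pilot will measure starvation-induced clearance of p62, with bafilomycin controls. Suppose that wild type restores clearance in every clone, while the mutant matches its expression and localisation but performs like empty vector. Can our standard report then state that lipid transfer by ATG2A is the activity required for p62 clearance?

Let's suppose we get exactly that result and ask what could have produced it. Three clones, each rescued by wild type, make a clonal accident implausible. Empty vector covers delivery and selection, and matched expression and localisation argue against a missing or misplaced protein. Starvation changes p62 synthesis as well as degradation, and bafilomycin disturbs more than lysosomal proteolysis, but every construct gets the same treatments. So we can accept that the mutations remove something ATG2A needs for p62 clearance.

Now we ask what else those mutations do. ATG2A also tethers membranes and works with partners including ATG9A and WIPI4. Substitutions in its lipid-binding groove could change the shape or flexibility of the rod, its grip on a second membrane, or its coupling to a partner. Such a protein could still be abundant and reach the right puncta, because recruitment needs only some of those contacts.

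Does the published assay exclude this? Bulk dequenching tells us that fluorescent lipids have become diluted. That signal depends on membrane binding and tethering as well as on passage through the protein, and it can include hemifusion or fusion. A tethering defect could therefore give both low dequenching and failed rescue, with exactly the expression and localisation we supposed. The mutant's name adds no evidence of selectivity, and more clones would only repeat the ambiguity.

Lipid transfer is a plausible explanation, but our service promises to identify which activity is required. For that we would need evidence that the mutant retains tethering and partner binding while losing transfer, which this pilot does not supply.

We should run the pilot but change the standard report to say that p62 clearance in these cells is restored by wild-type ATG2A and not by this mutant, consistent with a role for lipid transfer. Naming transfer as the required activity would risk building the same unproven mechanism into every client's report.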